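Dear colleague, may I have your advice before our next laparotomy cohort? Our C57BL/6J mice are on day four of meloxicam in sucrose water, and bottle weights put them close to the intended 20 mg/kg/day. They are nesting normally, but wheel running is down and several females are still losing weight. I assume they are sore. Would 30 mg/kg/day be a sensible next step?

Please don't increase it. Have your veterinarian examine these mice today and arrange to stop the meloxicam and substitute other pain relief. Several days at your present dose can cause gastrointestinal inflammation and even peritonitis, with females becoming sicker. Check their weights against your humane endpoints. Good nests do not establish safety, and the drug itself may reduce running.

They could also be sore during the day. Drinking is concentrated at night, and plasma meloxicam halves roughly every 2.3 hours. Eight hours without a drink leaves 0.5^(8 ÷ 2.3), under a tenth. Correct daily intake can thus combine high overnight exposure with inadequate afternoon levels. Whether pain returns is uncertain, since the therapeutic range is borrowed from other species and tissue effects may linger.

For the next cohort, consider carprofen water with separate perioperative cover, and verify its efficacy after laparotomy. Unless that regimen is already validated, collect end-of-night and end-of-day plasma from both sexes on early and late treatment days. Add stomach and small-intestine histology, and record running in medicated mice that have had no surgery.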